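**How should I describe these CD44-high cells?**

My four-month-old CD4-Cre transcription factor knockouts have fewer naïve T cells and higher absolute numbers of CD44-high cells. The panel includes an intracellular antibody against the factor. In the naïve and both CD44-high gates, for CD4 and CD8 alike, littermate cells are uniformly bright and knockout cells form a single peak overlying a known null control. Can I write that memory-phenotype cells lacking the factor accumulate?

CD4-Cre leaves a few T cells undeleted, and when mutants persist poorly, those few can refill the compartment as CD44-high cells. That is why naïve loss normally calls for checking deletion in naïve and CD44-high subsets of both lineages.

Your stain has already done this, cell by cell, in the mice you are describing. Undeleted cells would appear as a bright peak, and you have none. So yes, write it as proposed. You can then move on to testing whether the mutants accumulate through altered differentiation or through homeostatic expansion.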